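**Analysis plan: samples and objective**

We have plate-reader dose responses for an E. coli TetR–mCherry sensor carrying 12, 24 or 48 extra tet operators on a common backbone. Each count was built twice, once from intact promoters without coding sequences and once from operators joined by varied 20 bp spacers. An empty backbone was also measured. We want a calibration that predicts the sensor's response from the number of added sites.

The two designs will be calibrated separately. Pooling by count would hide the stronger TetR sequestration expected from operators outside promoters, even when those promoters drive nothing.

We will plot midpoint, leak and fold induction against sites per cell, taking the empty backbone as zero and omitting midpoints for nearly flat curves. At matched counts, we predict that the spacer design will leak more, respond at lower doses and give less fold induction. Because the gap has no established size, we will estimate relative potency from the counts producing equal effects.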